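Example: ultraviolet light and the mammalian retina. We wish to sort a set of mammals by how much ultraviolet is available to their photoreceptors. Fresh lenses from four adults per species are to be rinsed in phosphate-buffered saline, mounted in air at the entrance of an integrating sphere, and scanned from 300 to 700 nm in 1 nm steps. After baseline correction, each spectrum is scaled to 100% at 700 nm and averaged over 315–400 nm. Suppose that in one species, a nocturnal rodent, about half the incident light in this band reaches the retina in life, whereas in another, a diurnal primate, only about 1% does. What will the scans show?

Let's follow an ultraviolet photon into the eye. It meets the cornea, aqueous humour, lens and vitreous, so could we be measuring the wrong filter? The cornea absorbs strongly below about 300 nm but passes much of our band, and the humours are mostly water, with absorbers such as ascorbate acting mainly at shorter wavelengths. These tissues would have to create most of a fiftyfold difference to mislead us. Their losses are much smaller, whereas the primate's yellow lens pigments absorb strongly right here.

Now we follow the lens through removal, rinsing and mounting. It begins to cool and dry, but its pigments stay inside its fibres over those minutes. A rodent lens could cloud if chilled or left waiting, so we scan promptly at room temperature. The sphere collects forward-scattered light, and scaling at 700 nm removes broadly uniform losses.

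We should see the rodent lens transmitting well into the ultraviolet, averaging somewhat above 50%, perhaps roughly 60–70%, because corneal losses are absent. The primate lens should cut off steeply near 400–420 nm and average around one to a few percent. The scans will rank the two species correctly.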